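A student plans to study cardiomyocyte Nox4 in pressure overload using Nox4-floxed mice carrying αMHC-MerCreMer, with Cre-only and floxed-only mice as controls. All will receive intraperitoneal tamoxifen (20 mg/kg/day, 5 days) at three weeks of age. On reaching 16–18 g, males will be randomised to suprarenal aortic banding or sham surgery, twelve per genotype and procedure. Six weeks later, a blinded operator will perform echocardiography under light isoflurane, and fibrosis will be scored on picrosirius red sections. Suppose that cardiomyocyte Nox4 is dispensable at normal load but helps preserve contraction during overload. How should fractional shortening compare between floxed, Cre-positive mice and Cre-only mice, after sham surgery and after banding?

Let's start with what MerCreMer was built for: adult cardiomyocytes, which express αMHC strongly and rarely divide, so that a brief tamoxifen pulse gives lasting deletion. Do our three-week-old mice share those properties? They largely do. The ventricle switches to αMHC around birth, and later growth comes mainly from enlargement of existing myocytes, so undeleted cells won't repopulate it.

We should also ask whether induction itself weakens the heart, since tamoxifen with activated MerCreMer can depress contraction. That effect is dose-dependent and usually transient, and 20 mg/kg/day is a modest regimen. We then have roughly two weeks before surgery and another six before echocardiography. To mislead us, the injury would have to persist and be substantially worse in floxed mice than in Cre-only mice given the same drug and transgene. That is unlikely, and the floxed-only group will help reveal any lingering Cre effect.

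After sham surgery, we therefore expect normal, similar fractional shortening in both genotypes. After banding, it should be lower in floxed, Cre-positive mice than in Cre-only mice, which may themselves show some decline. That larger fall from sham values is the genotype-by-procedure interaction we would attribute to losing cardiomyocyte Nox4.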